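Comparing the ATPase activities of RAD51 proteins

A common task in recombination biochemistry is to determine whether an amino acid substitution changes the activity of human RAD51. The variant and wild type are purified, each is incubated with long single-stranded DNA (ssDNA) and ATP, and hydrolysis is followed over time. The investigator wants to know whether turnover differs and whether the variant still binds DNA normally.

The measured rates arise from protein assembled into filaments on DNA, and they depend on the ratio of the two. For 2 μM wild-type RAD51 on long circular ssDNA in 1 mM magnesium, the rate passes through a maximum and declines as DNA increases. The customary saturating excess therefore depresses the reference. At least one variant that is nearly twofold slower at 3 nucleotides per protomer closely resembles wild type in excess DNA. The mechanism is unsettled, and the possibility should be allowed for with other DNAs and buffers.

1. Begin with 2 μM protein and ssDNA at 6 μM nucleotides. This choice matters most.

2. Measure initial rates across a range of ATP concentrations. Fit v = Vmax[ATP]/(Km + [ATP]), and calculate turnover as Vmax divided by protein concentration.

3. Before adopting more DNA, test both proteins at 2 μM with 1 mM ATP and 0, 1.5, 3, 6 and 30 nucleotides per protomer. Give every tube the same small amount of DNA storage buffer. Continue upward if rates are still climbing or the intended amount is higher.

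4. If wild type declines or the difference shrinks, compare at the wild-type optimum. If wild type levels off and the difference holds, excess DNA is acceptable for that variant over the range tested.

5. Measure binding independently, even when the peaks coincide. If a slow variant peaks with wild type and extra DNA fails to raise it to the wild-type maximum, weak binding is unlikely to explain its slowness. The peak may nevertheless reflect stoichiometry and overlook moderately reduced affinity.

6. In a gel shift, score the protein concentration needed to form complexes. A variant with added negative surface charge can coat ssDNA yet migrate near free DNA.

7. Test strand exchange separately, because it can remain near normal despite reduced turnover.

Unless the titration supports another choice, report the comparison at 3 nucleotides per protomer.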